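Dear Ines,

Things that need the same scarce partner succeed at each other's expense. The DNA-detecting enzyme Cas12a, for instance, can be quick in clean buffer and sluggish in a sample full of unrelated DNA. It probably spends its time held at near matches, unavailable to the real target.

Likewise, when an enzyme tags broken DNA with bulky fluorescent nucleotides, ordinary nucleotides in the mixture probably beat them to the ends. Some breaks stay dark, and the count comes out low. Neither rival is what the experimenter is watching.

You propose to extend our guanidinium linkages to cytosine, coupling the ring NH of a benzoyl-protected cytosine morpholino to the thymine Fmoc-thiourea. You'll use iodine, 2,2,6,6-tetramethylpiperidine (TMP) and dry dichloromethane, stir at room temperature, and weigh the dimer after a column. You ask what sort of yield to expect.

I'd expect a disappointing one, because your flask holds two secondary amines. The carbodiimide that iodine generates is scarce, like the enzyme or the broken ends, and TMP is the unwatched rival. You might easily blame cytosine for the loss. Microscopists can favour their dye by adjusting proportions, but you needn't keep the rival at all.

For all its methyl groups, TMP competes with a morpholino NH, and its adducts become the major side products. Cytosine still needs its own pilot, in which a neutral mass of thiourea plus 107.16 Da would confirm the diversion. Alongside that, run the reaction with N-ethylmorpholine, which has no NH and gives no stable adduct. Try 5, 10 and 20 equivalents, adding amine, iodine, base and thiourea in that order. In the established coupling, a large excess improves the yield with Fmoc intact, so take the loading at which your yield levels off.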